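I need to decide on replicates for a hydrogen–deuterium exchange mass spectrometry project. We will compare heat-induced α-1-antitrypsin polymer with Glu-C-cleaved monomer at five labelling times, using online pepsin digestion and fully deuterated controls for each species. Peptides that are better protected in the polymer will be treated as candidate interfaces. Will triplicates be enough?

Back-exchange is the customary concern, but the fully deuterated controls let me correct for it.

All my replicates would share one artificially produced baseline. Repetition reduces scatter, while a structural flaw in the baseline recurs every time and merely gains significance.

Glu-C cuts at P5–P4, leaving four positions in sheet A unfilled. In NMR, this moves neighbouring methyls by up to 0.3 ppm, mimicking polymer-specific changes. I suspect it also speeds local exchange, in which case the polymer would seem protected there and I would report a false interface.

Triplicates are a reasonable start, provided that the reference is cut at P1–P1′ with chymotrypsin. I will allow for substantial loss as covalent complex, digest overnight at 37 °C at 1:1.5 moles of protease to antitrypsin, then quench and purify by anion exchange. I will run polymer and both references in triplicate, and strike from the interface list any protection seen only against the Glu-C product.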